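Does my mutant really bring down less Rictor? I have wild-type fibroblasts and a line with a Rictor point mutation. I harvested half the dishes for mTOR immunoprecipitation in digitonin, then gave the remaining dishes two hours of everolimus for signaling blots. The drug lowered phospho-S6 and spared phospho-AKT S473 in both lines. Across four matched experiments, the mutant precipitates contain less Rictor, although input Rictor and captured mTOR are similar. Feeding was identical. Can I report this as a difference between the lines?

A co-IP measures the association that lasts through extraction, which need not track phosphorylation. This matters when the precipitated material comes from rapalog-treated cells. About two hours of everolimus can reduce both Rictor and Raptor recovery even with phospho-AKT unchanged, so the drug can contribute to a faint Rictor band.

Your IP dishes were harvested before any everolimus was added. The drug cannot have affected them, and the straightforward comparison is the right one.

For each experiment, divide the Rictor signal by the mTOR signal in the same precipitate, using unsaturated exposures. Divide the mutant ratio by its matched wild-type ratio, and report the four values with their average and uncertainty. Show the inputs too, because they argue against lower Rictor expression as the explanation, and include your normal control IgG lane.

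You can then state that less Rictor is recovered with mTOR from the mutant line. Present the everolimus blots as a separate result, showing that both lines have the expected acute signaling response.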